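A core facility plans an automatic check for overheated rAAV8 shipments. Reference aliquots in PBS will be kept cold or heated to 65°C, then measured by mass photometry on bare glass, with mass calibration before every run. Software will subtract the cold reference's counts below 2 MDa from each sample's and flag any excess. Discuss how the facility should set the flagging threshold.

Drift in the mass scale is the obvious concern, but calibration before every run deals with it.

More important is the assumption that reference and sample share a background. When detection depends on contact with a surface, background may depend on how long particles remain there. Damage that alters adhesion then moves the baseline as well as the signal.

Cold rAAV8 unbinds often, in roughly 40% of capsid events, and these short visits probably generate its broad low-mass counts. After heating above about 60°C, unbinding becomes rare and the accompanying counts diminish. An overheated shipment could score below the reference and pass, even while containing released DNA.

No threshold on this difference is dependable, because much of what is subtracted can be an artifact that heating suppresses. Substituting a buffer blank also fails, since the artifact needs capsids. The software should retain signed masses and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. Replicate cold references should establish U's normal range, with a marked fall prompting investigation. Discrete peaks around 0.7–1 MDa should be tested with nuclease, and broad counts left unassigned unless sedimentation velocity at 230 and 260 nm confirms smaller species.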